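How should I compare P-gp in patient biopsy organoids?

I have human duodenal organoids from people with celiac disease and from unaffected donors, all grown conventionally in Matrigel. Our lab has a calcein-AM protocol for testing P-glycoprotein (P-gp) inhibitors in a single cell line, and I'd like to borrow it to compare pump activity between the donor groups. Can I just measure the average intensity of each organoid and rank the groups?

Keep the intensity result separate from any claim about P-gp. Your cell-line protocol is reasonable because loading and hydrolysis are comparable between wells and the pump faces the medium. Different donor groups may differ in the esterases that make calcein-AM fluorescent. Conventional organoids also usually point P-gp toward a closed lumen, so an active pump need not leave a dim organoid.

The known warning comes from mouse colon. Organoids from animals colonized with human gut microbes look brighter than germ-free ones, ordinarily taken to mean less pumping, while their tissue of origin has more P-gp. It isn't established that human duodenum behaves likewise, so don't assume either the same mismatch or a safe comparison.

Image both groups with and without a saturating dose of a selective P-gp inhibitor, leaving the microscope settings alone. A between-group gap that outlasts inhibition has some contributor other than P-gp. If you need function, try inhibitor-sensitive rhodamine 123 transport across monolayers made from your organoids, and expect to tune it.

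From intensities alone, publish a brightness comparison and leave the donors' P-gp activity unranked.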